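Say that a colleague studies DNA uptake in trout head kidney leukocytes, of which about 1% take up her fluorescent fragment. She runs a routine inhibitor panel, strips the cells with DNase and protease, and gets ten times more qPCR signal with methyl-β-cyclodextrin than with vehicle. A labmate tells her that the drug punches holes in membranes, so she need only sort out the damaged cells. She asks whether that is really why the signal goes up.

Membrane damage is possible, but it has not been established as the cause, even in the tumor cells where such rises are known. Intact cells might take up more DNA or degrade less, and sorting would then leave the rise in place.

Her pooled measurement cannot distinguish these explanations. With so few cells normally contributing, extra DNA elsewhere could also conceal a complete block of the usual route.

She should repeat the exposure with an impermeant dye present and examine drug and vehicle samples by flow cytometry. If much of the probe is in dye-positive cells, sorting intact cells is among the first things to try, along with a lower dose or another drug. If little is there and the rise persists, she should strip and image dye-negative cells to learn whether the probe has entered or merely bound.

She should also titrate other inhibitors of that pathway in the trout cells themselves, looking for reproducible decreases with independent drugs. For now, she should record the pathway as untested.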